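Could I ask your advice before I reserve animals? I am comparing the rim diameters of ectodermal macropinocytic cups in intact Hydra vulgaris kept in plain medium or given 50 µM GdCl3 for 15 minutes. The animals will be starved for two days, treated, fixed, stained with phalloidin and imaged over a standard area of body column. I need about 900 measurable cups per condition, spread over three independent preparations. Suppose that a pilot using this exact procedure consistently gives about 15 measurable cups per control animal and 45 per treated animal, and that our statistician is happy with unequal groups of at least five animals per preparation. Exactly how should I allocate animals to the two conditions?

The allocation follows from the yield of measurable cups in each condition. A target of 900 cups over three preparations requires 300 per condition per preparation. At 15 cups per animal, the control group needs 20 animals each time. At 45 per animal, the treated group needs 6.67, which rounds up to seven. Both groups exceed the statistician's minimum of five.

These yields could mislead if they came from different handling or counted cups that could not be measured. However, the pilot used the exact procedure, counted measurable cups and gave consistent results. Any effects of starvation, fixation, the imaged area or rim orientation on yield are therefore already included. The threefold difference needs no mechanistic explanation to be usable for planning, and the approximate target gives no reason to add a margin for small fluctuations.

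Cups from one animal are not independent, so equal cup totals do not guarantee equal precision. The treated mean will rest on fewer animals, which matters if diameter varies substantially between individuals. Even so, 21 treated animals across three preparations provide reasonable replication, and the statistician has accepted unequal groups. Matching the controls at 60 would consume another 39 animals and produce about 2,700 treated cups, far beyond the stated need.

The remaining question is whether unequal numbers could confound treatment with preparation. They would if the controls were concentrated in particular batches, but repeating the same allocation each time keeps every comparison within its own preparation. The expected totals are then 60 × 15 = 900 control cups and 21 × 45 = 945 treated cups.

Reserve 81 animals. In each of the three independent preparations, assign 20 to plain medium and seven to GdCl3, giving 60 controls and 21 treated animals overall. Given the consistent pilot, this allocation is very likely to deliver about 900 measurable cups per condition.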